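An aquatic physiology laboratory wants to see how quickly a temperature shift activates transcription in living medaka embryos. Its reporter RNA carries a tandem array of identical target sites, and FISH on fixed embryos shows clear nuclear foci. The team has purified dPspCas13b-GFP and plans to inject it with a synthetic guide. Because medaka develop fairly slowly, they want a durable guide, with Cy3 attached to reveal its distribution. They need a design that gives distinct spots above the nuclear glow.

Most people would begin by shielding both ends of the guide and adding Cy3 wherever synthesis is easiest. Tracing the origin of a spot shows why that can fail.

Background comes from fluorescent protein spread through the nucleus. Signal comes from protein concentrated on the target, which requires a guide that survives, is recognized by the protein, and pairs with the RNA. Roughly, the supply of working complexes is proportional to the surviving guide multiplied by the fraction properly loaded. Longer survival is worthless if that fraction approaches zero.

Recognition depends on the direct repeat, while the spacer's outer end tolerates additions. Cy3 on the PspCas13b repeat can abolish labeling, probably through disturbed folding or binding, although the mechanism is unproven. On the spacer end, it can improve contrast. The design follows from this asymmetry.

1. Find the spacer end. It is 5′ for PspCas13b, whereas it would be 3′ for RfxCas13d.

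2. Specify Cy3 at 5′ and an unmodified repeat ending in a 3′ hydroxyl. Optionally, add 2′-O-methyl phosphorothioate to the first three spacer nucleotides.

3. Use an ordinary synthesis support, couple Cy3 as the last phosphoramidite, deprotect mildly, and purify by HPLC.

4. Premix about 5.6 µM protein with 8.4 µM guide. Inject at the one-cell stage, starting near 1 nL and adjusting for medaka.

5. Titrate for signal-to-noise, remembering that surplus dPspCas13b raises background.

6. Run unmodified and non-targeting guides in parallel. Score nuclear GFP puncta, omit nucleolar aggregates, and confirm by single-molecule FISH. Cy3 reports delivery, and its cytoplasmic dots may be nonspecific.

The supporting evidence is limited and comes from zebrafish, and it does not show that all repeat chemistry is harmful. Check that the spacer-modified guide still labels at the latest medaka stage you need before interpreting any loss of spots as transcription stopping.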